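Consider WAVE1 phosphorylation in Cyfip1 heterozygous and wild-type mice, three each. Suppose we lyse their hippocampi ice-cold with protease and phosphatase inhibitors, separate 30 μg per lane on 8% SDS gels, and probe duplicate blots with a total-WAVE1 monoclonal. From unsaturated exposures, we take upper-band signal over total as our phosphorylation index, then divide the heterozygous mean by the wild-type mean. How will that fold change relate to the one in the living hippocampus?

Your index relies on the upper band representing phosphorylated WAVE1. Splice variants or cross-reacting proteins could contribute, but they would need to supply a sizeable share of that band to distort the comparison. Brain WAVE1 is heavily phosphorylated, notably by Cdk5, and its phosphorylated forms migrate more slowly on ordinary SDS gels, so an 8% gel is a reasonable choice. Collapse of the upper band after phosphatase treatment of an inhibitor-free aliquot would confirm the assignment. If the monoclonal is from mouse, endogenous IgG chains at about 50 and 25 kDa should lie well below WAVE1 at roughly 75 to 80 kDa.

The inhibitors and cold protect the sample only once they reach it, so some dephosphorylation can occur during dissection. A similar proportional loss in both genotypes cancels in the fold change. It would take unequal delays or extensive loss to alter the conclusion, and neither is likely with prompt, matched handling.

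Cyfip1 loss can also destabilise the WAVE complex and lower total WAVE1. Dividing upper-band signal by total WAVE1 within each lane accounts for that, provided the weaker bands remain clearly above background.

I would expect your fold change to approximate the one in the living hippocampus, in both direction and rough magnitude. Report it as the relative fraction of WAVE1 in the slower-migrating phosphorylated form. It does not measure occupancy at an individual site or the absolute amount of phosphorylated WAVE1, which could fall even while your ratio stays at one.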